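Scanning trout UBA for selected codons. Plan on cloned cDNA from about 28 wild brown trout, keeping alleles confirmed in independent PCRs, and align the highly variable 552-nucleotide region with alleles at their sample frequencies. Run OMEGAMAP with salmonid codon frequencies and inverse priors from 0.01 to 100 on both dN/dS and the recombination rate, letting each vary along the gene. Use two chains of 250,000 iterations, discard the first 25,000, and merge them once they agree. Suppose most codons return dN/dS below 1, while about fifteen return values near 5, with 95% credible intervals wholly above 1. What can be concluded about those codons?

Let's start with what OMEGAMAP was built for: population samples of a highly variable, recombining coding gene, originally a bacterial surface antigen. It needs alleles from one locus, a reliable codon alignment and enough variation to inform the estimates. UBA fits well, being the single classical class I locus expressed in trout, and very polymorphic. Independent PCR confirmation removes most polymerase errors and chimeras, and using sample frequencies suits the population model.

Could the priors be producing our result? An inverse prior from 0.01 to 100 is flat on a log scale, with equal weight above and below 1. An uninformative codon would give a broad interval spanning 1. To push an entire interval above 1, while most of the gene falls below it under the same prior, the sequences must be supplying the evidence. A value of 5 is also far from either boundary. The prior might shift the magnitude somewhat, but is unlikely to reverse the classification.

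What about the history of these alleles? UBA lineages are old and shuffled by recombination, which can create false positives in methods that assume a single tree. Here we estimate recombination alongside dN/dS. Balancing selection does strain the model's neutral genealogy, so we should be cautious about the absolute recombination rate, but deep ancestry lengthens the time for both silent and replacement changes and would not by itself create a fivefold local excess.

We can conclude that these roughly fifteen codons show good evidence of positive, diversifying selection against a background of mostly purifying selection. That selection accumulated over the long history of the alleles, so it does not measure current pressure in this river, and adjacent codons may share support through the model's blocks. We would next map them onto a class I structure, expecting many to line the peptide-binding groove.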